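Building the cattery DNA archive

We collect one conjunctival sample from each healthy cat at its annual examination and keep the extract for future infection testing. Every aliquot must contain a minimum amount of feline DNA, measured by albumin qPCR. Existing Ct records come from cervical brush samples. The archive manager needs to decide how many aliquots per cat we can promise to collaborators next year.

Most people would budget from the brush records, assuming that such an abrasive tool already recovers all it can. Yet recovery also depends on contact, retention and release. A small flocked swab can supply around five times as much DNA from these eyes, so settle the device first.

1. Take a flocked swab from one randomly chosen eye and a brush from the other, because pairing removes variation between cats. Use about 8 × (SD/difference)² + 2 cats, taking the SD of paired differences and the smallest gap worth detecting, both in cycles.
2. Leave out infected cats and inflamed eyes, since inflammatory cells inflate host DNA.
3. Use the archive's storage and extraction procedure, because DNA left on the device fills no aliquots.
4. Measure albumin in duplicate with standards. Apply a paired t-test if the brush-minus-swab Ct differences look normal. The fold gain is (1 + efficiency)^(mean difference).
5. Budget from the better device's lower-yielding samples, since gains vary between cats and products. Promise DNA quantity only, as pathogen sensitivity needs separate validation.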